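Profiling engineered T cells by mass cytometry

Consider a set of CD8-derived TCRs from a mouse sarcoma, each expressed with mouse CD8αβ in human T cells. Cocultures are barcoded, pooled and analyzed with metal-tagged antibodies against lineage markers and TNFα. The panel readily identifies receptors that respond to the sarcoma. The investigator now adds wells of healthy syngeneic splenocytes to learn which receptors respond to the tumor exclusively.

A panel validated on tumor cells may be inadequate for normal targets. Granule release generally requires less stimulation than cytokine synthesis, and healthy cells are thought to offer less antigen. Thus CD107a can reveal self-recognition that TNFα scarcely registers, whatever the detector.

The essential addition is metal-tagged anti-human CD107a, supplied in the culture medium from the beginning. Adding it only to the final staining cocktail misses molecules that have already returned inside. Brefeldin A and monensin follow after one hour, and cells are collected at five. Fresh and cultured splenocytes are both tested, with analysis restricted to live human cells expressing the introduced proteins.

Each marker is compared with the greater of its medium and target-matched irrelevant-TCR backgrounds. A reproducible excess above three standard deviations of the negative controls in either marker denotes self-reactivity, and weak responses are confirmed by class I blockade. Provisional tumor specificity requires two negative markers and working controls.

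Because the gap is documented for few receptors, a peptide titration should establish both detection limits on this instrument.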